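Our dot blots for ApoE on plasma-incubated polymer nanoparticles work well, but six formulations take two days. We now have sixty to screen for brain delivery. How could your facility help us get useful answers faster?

We'd suggest moving to a 96-well bead assay read by flow cytometry, which should handle sixty formulations in a few days once validated.

1. We'd first check it against your six blotted formulations, capturing plasma-incubated particles on beads and staining with fluorescent anti-ApoE. A plate immunoassay is the fallback if capture varies between polymers.
2. We'd then screen all sixty in duplicate at matched surface area, normalising to captured particles. Plasma-only controls matter because lipoproteins carry ApoE too.
3. We'd restain the leaders in 50% ApoE-depleted plasma, checking depletion because free ApoE competes. Staining in buffer can greatly overstate accessibility, probably because washing removes loosely bound proteins that cover it.
4. The best ten would go into LDL receptor binding and brain endothelial uptake assays, since ApoE adsorption alone doesn't establish brain delivery.

To start, send your antibody, plasma and roughly 1 mg of each formulation, with sizes, concentrations and any fluorescent labels. Use one plasma pool, ideally from the species you'll dose.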